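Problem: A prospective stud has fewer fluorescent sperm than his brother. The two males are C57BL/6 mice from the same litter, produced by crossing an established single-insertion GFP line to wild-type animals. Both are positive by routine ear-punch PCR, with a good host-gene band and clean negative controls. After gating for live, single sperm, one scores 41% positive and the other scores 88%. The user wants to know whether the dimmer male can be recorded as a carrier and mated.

Tissue PCR and sperm fluorescence can reflect a sibling's transgene when littermates have exchanged blood stem cells through a shared fetal circulation. That exchange is routine in marmosets, whose carrier status needs PCR on sperm and blood-depleted fibroblasts.

These animals are mice, which do not normally share fetal circulation, so the ear-punch result stands. Record the male as a carrier and mate him without extra culture work. Expect about half his pups to inherit the insertion, since sperm brightness does not set transmission, and genotype them by ear punch as usual.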